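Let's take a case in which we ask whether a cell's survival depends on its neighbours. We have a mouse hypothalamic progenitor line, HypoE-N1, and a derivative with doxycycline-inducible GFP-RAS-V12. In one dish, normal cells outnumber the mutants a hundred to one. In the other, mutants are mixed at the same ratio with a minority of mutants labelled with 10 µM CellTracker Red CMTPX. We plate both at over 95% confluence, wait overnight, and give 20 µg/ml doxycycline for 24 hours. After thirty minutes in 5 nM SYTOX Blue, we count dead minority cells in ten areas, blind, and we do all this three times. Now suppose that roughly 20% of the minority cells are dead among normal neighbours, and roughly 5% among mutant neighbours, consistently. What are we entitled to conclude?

Let's put the two dishes side by side. Each has rare mutants at the same density and induction time, but only the control minority carries CMTPX. Could the dye be killing them? At 10 µM it is within the usual working range, and any toxicity would raise our 5%, shrinking the difference. Even if it caused every control death, the excess among normal neighbours would survive, so this cannot explain our result.

Now we ask whether the all-mutant dish runs out of something. Doxycycline at 20 µg/ml is roughly 40 µM, far above what induction needs, and the cells will not appreciably deplete it. A confluent RAS monolayer could use glucose and acidify the medium faster, but over 24 hours that should, if anything, add deaths to the control.

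SYTOX deserves a sum, because 5 nM is low. Two millilitres hold roughly 6 × 10¹² molecules. If 5% of a million cells die, that allows roughly 10⁸ molecules per dead nucleus, or one per fifty base pairs. Staining may therefore be below saturation, and dimmer in whichever dish has more corpses. But even a tenth of that is ample against nearly dark living nuclei, and we would have to miss three quarters of the control deaths to erase the difference. That is unlikely when we are simply scoring positive or negative.

We are entitled to conclude that the survival of these RAS-V12 cells depends on their neighbours. Death at 24 hours is about fourfold more frequent among normal cells than among fellow mutants, as expected from cell competition. These percentages are snapshots, since detached or engulfed cells escape the count. They do not tell us whether normal cells actively kill or mutants support one another, nor whether contact is required or death is apoptotic.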